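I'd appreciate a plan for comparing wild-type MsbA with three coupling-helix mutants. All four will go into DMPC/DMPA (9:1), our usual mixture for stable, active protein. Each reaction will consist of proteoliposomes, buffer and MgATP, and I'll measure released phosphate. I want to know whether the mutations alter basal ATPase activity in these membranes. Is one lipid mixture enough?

Yes, it is enough for this question. DMPC/DMPA causes trouble when you are trying to inhibit MsbA with G907, because substantial inhibition takes about a 300-fold excess there, while tenfold already reduces activity in POPE/POPG. That kind of work calls for a dose series in both mixtures. Your reactions contain only proteoliposomes, buffer and MgATP, so there is no inhibitor whose effect could be hidden.

Put your effort into making the four preparations comparable.

1. Purify the variants by the same procedure, and check their purity and size-exclusion profiles. An aggregated mutant can look like one with a catalytic defect.

2. Reconstitute them side by side from one lipid stock, with the same lipid-to-protein ratio and detergent removal. Make at least three independent preparations of each.

3. Measure the protein actually recovered in the vesicles, for example on a gel against known standards. This matters most, because poor incorporation would otherwise read as low activity.

4. Start the reactions with the same MgATP concentration at one carefully controlled temperature. Take several time points while phosphate release is linear, and include wild type in every session.

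5. Run protein-free vesicles with MgATP alongside them, and subtract that background. Convert the corrected signal to phosphate with a standard curve.

6. Divide each slope by the mass of MsbA to obtain specific activity. Express each mutant relative to wild type, with uncertainty calculated across independent preparations.

7. If a mutant differs, check that a similar fraction of its nucleotide-binding domains faces outward, since added ATP cannot reach those inside sealed vesicles.

State the lipid composition and temperature when you report the rates, as you would for any reconstituted enzyme. Go ahead with all four proteins in DMPC/DMPA.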